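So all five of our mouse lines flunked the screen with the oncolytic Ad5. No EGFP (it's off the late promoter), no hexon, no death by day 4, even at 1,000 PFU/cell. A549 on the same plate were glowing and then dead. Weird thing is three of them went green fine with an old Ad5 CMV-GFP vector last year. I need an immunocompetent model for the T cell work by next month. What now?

I'd screen all five lines for E1A this week and let that decide which to keep. Mouse cells commonly admit Ad5 but block late gene expression, so CMV-GFP works while your late EGFP, hexon and killing all fail. Such lines can still raise MHC I and CD80 and respond to treatment in mice. A549 clears the stock. The three that went green are your best bets. The other two may have low CAR, but a dark reporter doesn't establish failed entry.

1. Infect at 0, 10, 100 and 1,000 PFU/cell, with A549 and CMV-GFP controls alongside. Blot for E1A at 24 and 48 hours, including an immediately washed sample for carryover. Drop a line only if E1A is undetectable at the top dose while A549 works. At about 100 PFU/cell, check MHC I, CD80, PD-L1 and any payload, without gating on EGFP. If CMV-GFP works but E1A is missing, check whether a human tumor-selective promoter drives your E1A, since it may be weak in mouse cells.

2. As a backup, order CMT64 (C57BL) now, and consider KLN205 (DBA/2). Both support some Ad5 replication, though far less than human cells. Test them by titering cells plus medium on HEK293 at 72 to 96 hours against a washed 4-hour baseline.

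3. Book mice and confirm animal approval now, then start a pilot with your best E1A-positive line, since E1A doesn't guarantee a response. A usual starting regimen is 10^8 to 10^9 PFU intratumorally every other day for three to five doses, once tumors reach 50 to 100 mm³. Compare vehicle, a nonreplicating Ad5, UV-inactivated virus and your live virus, and collect tumors and draining nodes 7 to 14 days after the first dose.

That gives you a realistic model of infection-driven T cell responses for next month, with lysis and spread shown separately in human xenografts. Include a tumor-specific tetramer or ELISpot, because many of the responding T cells will be against adenovirus. If tumors respond, test T cell dependence by CD8 depletion.

The main catch is that any payload driven by the late promoter will probably be as silent as your EGFP, so you'd need a constitutive version with expression confirmed in your line. If replication itself is essential, use Syrian hamsters with a line such as HaP-T1, accepting fewer T cell reagents and probably a later start.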